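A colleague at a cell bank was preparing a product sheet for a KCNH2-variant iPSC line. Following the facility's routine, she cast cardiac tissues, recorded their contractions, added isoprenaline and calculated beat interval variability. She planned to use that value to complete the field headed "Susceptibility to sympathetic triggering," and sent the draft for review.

That value comes from drug reaching muscle directly, so it should be labeled "adrenergic agonist response." It misses the hyperactivity that KCNH2 variants can cause in sympathetic neurons. Their firing can provoke propranolol-resistant irregularity even where isoprenaline makes beating more even.

To complete the field, she should fuse sympathetic organoids from this line to the tissues, add 100 nM atropine and then 30 µM nicotine, and compare interval variability over the first 30 seconds with baseline. Because the approach has little validation across lines, she also needs innervated healthy controls and neuron-free tissues.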